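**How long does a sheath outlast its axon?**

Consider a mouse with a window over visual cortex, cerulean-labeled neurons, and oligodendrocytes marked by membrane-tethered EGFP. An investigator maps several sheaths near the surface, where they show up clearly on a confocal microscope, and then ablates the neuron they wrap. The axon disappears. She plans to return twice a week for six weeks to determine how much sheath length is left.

The instrument should be chosen for what the sheath will become. Deprived of its axon, it may come to resemble beads on a faint thread. Two-photon imaging can detect the thread, whereas confocal may show only the beads. Summing the beads understates the surviving length by however much thread went unseen.

The investigator should therefore use two-photon excitation from the first map onward, at 950 nm to avoid exciting cerulean when imaging the sheaths. She first establishes power, averaging, and threshold on sheaths that have already lost their axons. At each visit she overlays the initial trace and searches any apparent interruption slice by slice at high contrast. Beads and thread are measured together. Only shortened ends and, by convention, signal-free intervals above about 1.5 µm are subtracted. Percent remaining is 100 times the resulting length divided by the initial length.

This advice rests on qualitative observations from separate instruments, and two-photon may itself miss membrane. To gauge the difference locally, she can view degenerating and healthy sheaths with both microscopes in one session.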